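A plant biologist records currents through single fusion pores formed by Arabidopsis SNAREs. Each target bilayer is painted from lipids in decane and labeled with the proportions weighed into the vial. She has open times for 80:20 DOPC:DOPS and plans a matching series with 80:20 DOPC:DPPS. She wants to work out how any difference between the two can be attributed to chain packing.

Pore currents reflect the lipids actually in the bilayer. Painting delivers dissolved lipid, and DPPS barely dissolves in decane, so the vial's label can mislead. DOPS dissolves but lacks saturated chains. Delivery must therefore bypass dissolution, which an aqueous suspension does.

Mix 5 µL of 30 mM lipid in water with 1 µL of t-SNARE liposomes, and vacuum-dry it over the aperture for an hour. Rehydrate, push buffer through the plug, fill the opposite chamber, and brush on plain decane. Treat both compositions identically, checking DPPS incorporation and whether plant SNAREs tolerate drying.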